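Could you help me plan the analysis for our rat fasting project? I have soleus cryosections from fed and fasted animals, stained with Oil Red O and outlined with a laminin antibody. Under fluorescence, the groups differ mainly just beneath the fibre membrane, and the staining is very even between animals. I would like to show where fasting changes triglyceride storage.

First, check that the location survives a change of stain. Oil Red O can exaggerate the rim's share of lipid and overlook interior changes, and it would do so in every rat alike. Stain leftover sections with BODIPY 493/503 for 20 minutes in darkness, with both groups on each slide, and image within about a day. Calculate percentage stained area for rim and core, then test the region-by-diet interaction. This concern rests on limited human evidence, so compare both dyes on adjacent rat sections. Until then, describe only a difference in staining.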